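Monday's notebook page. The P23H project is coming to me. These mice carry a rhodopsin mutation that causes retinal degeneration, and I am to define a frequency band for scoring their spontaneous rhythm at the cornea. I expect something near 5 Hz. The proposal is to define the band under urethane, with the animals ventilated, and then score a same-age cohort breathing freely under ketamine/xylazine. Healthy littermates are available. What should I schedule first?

First I must record a few age-matched P23H mice and a healthy littermate under each anaesthetic. In adult rd1 mice, the corneal peak is near 7-8 Hz and about 1 Hz wide with urethane, versus roughly 10-15 Hz and 5 Hz wide with ketamine/xylazine. A similar shift here would put my cohort's rhythm outside the scoring band. I can't simply scale by the rd1 ratio, though, since the P23H rhythm under urethane is no slower than in isolated retina.

I'll record in darkness, average five-second spectra, and fit log power as a background plus Gaussian peaks. Heartbeat and breathing get their own channels. Anything tracking them is artefact, and anything the littermate shares isn't specific to degeneration.

Breathing can mask a 5 Hz rhythm in this strain. In the ventilated mice, I'll gradually slow the rate from 120 to 60 breaths per minute while watching heart rate and gas exchange, moving that artefact to 1 Hz.

If the anaesthetics agree, I'll take the steadier one wherever the project allows. If not, I'll separate the data and define the band under ketamine/xylazine.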